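Why would an inherited mark become rarer as cells grow? Some wild root bacteria lose a marker plasmid when they multiply without antibiotic. Unmarked descendants accumulate, so counting colonies on antibiotic plates makes a vigorous strain look like a poor competitor for the root.

Even a permanent mark can dwindle. When a gene editor is delivered with polyethylenimine, the edited cells probably receive the most of this toxic reagent, and their neighbours outgrow them. Their share can fall after the third day. In each case, a late count depends on which cells have multiplied.

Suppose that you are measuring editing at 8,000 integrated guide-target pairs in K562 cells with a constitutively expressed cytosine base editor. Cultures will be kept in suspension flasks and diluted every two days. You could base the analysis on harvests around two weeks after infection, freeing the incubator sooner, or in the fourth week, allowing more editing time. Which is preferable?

Extra editing time is also extra time for competition. Edits cannot be shed like plasmids, so the closer match is the transfected culture, with weakly active cells as the untroubled neighbours. Here, though, the suspected burden is the ever-present editor, which gentler delivery wouldn't remove. Its toxicity is unproven, but from about three weeks editing can fall and replicates diverge despite high coverage. The later schedule risks underrating guides, so take the earlier one and verify it.

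1. Infect at least two independent replicates at about 800 cells per construct.
2. Harvest on days 10, 14 and 17, with additional samples on days 3, 6, 21 and 27.
3. Plot mean C-to-T editing at positions 4–8, and choose consecutive days near the maximum where replicates and neighbouring days agree.
4. Within each replicate, divide summed edited reads by summed total reads across those days, for each guide and position.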